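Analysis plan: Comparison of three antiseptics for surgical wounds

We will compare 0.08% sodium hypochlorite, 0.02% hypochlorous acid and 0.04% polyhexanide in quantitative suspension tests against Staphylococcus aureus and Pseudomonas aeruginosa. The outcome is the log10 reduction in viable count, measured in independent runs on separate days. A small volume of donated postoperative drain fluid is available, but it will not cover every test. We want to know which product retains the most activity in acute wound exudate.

The primary comparison will use a final load of 2 g/L peptone and 0.3 g/L albumin. Choosing a load by total protein could distort the ranking. Low albumin alone can exaggerate dilute chlorine's effect by several logs, whereas albumin with erythrocytes can conceal real activity. Peptone supplies the protein breakdown products thought to drive chlorine loss in exudate. For polyhexanide, load should chiefly affect speed.

**Preparation.** Both species will be suspended in sterile broth at pH 7.2, made with 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride. This substitution is essential, since the suspending medium provides most of the load.

**Exposure.** One part suspension will stand for two minutes with one part erythrocyte-free bovine serum albumin at 3 g/L. Eight parts product will follow. Aliquots will be neutralized and plated at 1, 5 and 15 minutes to distinguish delay from inactivity. Reductions will be calculated as log10 control count minus log10 treated count, and compared by species and time. Parallel clean and dirty tests will identify load-sensitive products.

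**Verification.** Evidence for this load is narrow, and it could differ from exudate by a log or more. The drain fluid will therefore be pooled, centrifuged and sterile-filtered, with any collection dilution recorded. It will take the albumin's place at equal volume, with bacteria in standard diluent. Chronic wound fluid will be kept out of the pool because it may behave differently.

**Agreement.** We will use a product giving partial killing, since total kill or total failure makes loads look alike. A Bland–Altman plot will show artificial-load minus exudate reductions against their paired means. We will report mean bias, its confidence interval and limits of agreement (bias ± 1.96 standard deviations). Positive bias will indicate overstated efficacy. A wide interval that includes zero will be called inconclusive.

**Scope.** Conclusions will exclude undiluted exudate, bleeding wounds and biofilms.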